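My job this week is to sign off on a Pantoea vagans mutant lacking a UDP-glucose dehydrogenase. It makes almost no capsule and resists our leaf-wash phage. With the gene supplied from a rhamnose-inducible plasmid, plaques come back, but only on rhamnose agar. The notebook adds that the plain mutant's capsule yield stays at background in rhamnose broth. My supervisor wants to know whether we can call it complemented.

I cannot credit the gene yet, because rhamnose itself might restore infection. I know of no bypass, but that excludes nothing, and capsule too scarce to measure might still support plaques. I will titer the phage on the empty-vector mutant, complemented mutant and parent, with and without rhamnose, dividing by the parent's titer on each medium. The gene earns only the gain over the empty-vector mutant on rhamnose. If those two strains are equally sensitive, I have learned nothing about complementation and will repeat with the native promoter.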